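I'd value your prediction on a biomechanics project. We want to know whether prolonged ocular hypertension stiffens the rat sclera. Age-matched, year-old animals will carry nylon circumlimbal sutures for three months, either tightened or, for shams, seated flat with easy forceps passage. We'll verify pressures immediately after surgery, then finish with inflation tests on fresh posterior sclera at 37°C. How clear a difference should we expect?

Reviewers will think first of stiffening with age, but your age matching takes care of that.

My concern is that your entire baseline comes from animals given nearly the same intervention. If a mock procedure delivers some of the real stimulus, the comparison captures only the remainder. Cell biologists run into this when they refresh the medium on infected cultures to add a drug. Refeeding alone lowers the histone marks they hope to reduce, possibly by resupplying cofactors, so the drug has less room to show an effect.

In your design, the flat suture supplies the unintended stimulus. Pressure begins near 10 mmHg but often reaches 20 or more by three to five weeks, apparently because the loop tightens. Finished eye growth doesn't prevent it. Some shams could thus spend two months hypertensive. If pressure does stiffen the sclera, expect an understated difference, which you might read as no remodelling.

Leave the sham loops very slack, with gaps you can see between thread and conjunctiva after the knot is secured. No gap size is established, so photograph pilot eyes, follow them for at least five weeks, and reproduce those that remain normal. In the experiment proper, measure every group weekly, awake and at a set time. Commit beforehand to requiring at least 80% of sham readings below 20 mmHg, inspect each eye's trend, and report every exclusion.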